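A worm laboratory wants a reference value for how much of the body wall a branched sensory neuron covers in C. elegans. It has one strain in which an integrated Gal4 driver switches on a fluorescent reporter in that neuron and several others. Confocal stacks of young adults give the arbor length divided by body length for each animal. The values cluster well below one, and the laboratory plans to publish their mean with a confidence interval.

Write each measurement as y = μ − d + e, where μ is normal coverage, d is any shortening caused by the driver, and e is individual variation. Averaging n worms shrinks the noise by √n but leaves d untouched, so the mean approaches μ − d. Brightness says nothing about d, which may be zero and has no established typical size.

Separating the terms therefore requires other strains. Check whether known neurons are shorter only in this strain, then measure the target with an independent driver and the same reporter. Until they agree, report coverage as strain-specific and possibly underestimated.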